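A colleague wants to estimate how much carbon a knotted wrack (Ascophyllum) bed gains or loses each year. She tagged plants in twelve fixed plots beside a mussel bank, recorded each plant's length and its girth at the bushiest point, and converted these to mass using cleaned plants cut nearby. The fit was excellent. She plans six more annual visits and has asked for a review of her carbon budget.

Change the girth measurement first. Mussels settling in the canopy will thicken the bundles, and 10% extra girth, once squared, becomes 21% more apparent carbon. Untangling their byssus threads breaks shoots, creating losses of her own making. She should record length (L) and circumference 2–3 cm above the holdfast (c), leaving the canopy intact. She can then fit ln(mass) = a + b ln(L × c) to plants harvested outside the plots. The fit will be weaker, but the measurement remains usable every year. These fouling effects are unquantified, so she should also note mussels at each visit.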